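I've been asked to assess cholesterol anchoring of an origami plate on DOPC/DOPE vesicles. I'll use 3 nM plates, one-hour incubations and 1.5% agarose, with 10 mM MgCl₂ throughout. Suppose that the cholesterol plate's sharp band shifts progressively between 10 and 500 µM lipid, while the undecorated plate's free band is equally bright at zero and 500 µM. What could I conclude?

One protective ingredient is present in vast excess in every lane, and that can turn a slight affinity into substantial binding. Magnesium can fasten DNA to lipid headgroups and exaggerate anchoring. Where it does, the answer is 500 mM NaCl in the samples and no magnesium anywhere, including the cold gel. But laboratories report different outcomes, so each system needs checking.

My supposed result already contains that check. If magnesium alone could hold these plates on these vesicles, the undecorated plate would lose free-band intensity at the highest lipid dose, and it loses none. I could therefore conclude that the association depends on cholesterol in this buffer. I'd keep the protocol and calculate bound fractions as 1 − I/I₀, from the free bands with and without lipid.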